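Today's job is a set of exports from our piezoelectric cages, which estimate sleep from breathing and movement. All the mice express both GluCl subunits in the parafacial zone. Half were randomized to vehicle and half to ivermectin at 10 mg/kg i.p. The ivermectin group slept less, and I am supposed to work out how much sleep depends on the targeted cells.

Ivermectin at this dose can keep mice awake without any channel, whichever sensor measures it. Randomization leaves drug and silencing entangled, so I can't attribute anything to these cells yet. I need a repeat with β-only mice, which lack functional channels, in both arms. I'll subtract their ivermectin-minus-vehicle difference from the two-subunit difference and test the interaction. I'll pilot 5 mg/kg, as 2.5 may be too weak. With so little evidence behind those doses, I must first verify that mine suppresses firing and spares control sleep on EEG/EMG.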